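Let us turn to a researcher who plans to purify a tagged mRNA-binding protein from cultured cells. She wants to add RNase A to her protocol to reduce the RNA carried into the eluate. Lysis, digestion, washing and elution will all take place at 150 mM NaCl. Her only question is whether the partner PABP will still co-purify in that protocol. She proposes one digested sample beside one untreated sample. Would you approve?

You should. Recall when a lone digest gets us into trouble: someone sees a partner survive and declares the interaction RNA-independent. Some partners of an mRNA-associated bait reveal a contribution from RNA only when digested at high salt, so that claim needs a salt series with undigested controls.

But listen to her question. She is asking about recovery at 150 mM, whatever holds the complex together, and her two samples measure exactly that. She should compare PABP per unit of bait and, if enough remains, adopt the RNase step.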